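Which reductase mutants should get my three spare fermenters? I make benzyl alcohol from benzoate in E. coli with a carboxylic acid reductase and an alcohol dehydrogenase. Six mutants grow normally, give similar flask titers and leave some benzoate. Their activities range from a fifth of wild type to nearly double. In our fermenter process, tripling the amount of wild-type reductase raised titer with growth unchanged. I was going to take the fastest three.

Go with the fastest three. A slow variant deserves a vessel when a reactive intermediate might form faster than cells can clear it, which flasks can conceal. However, you already tripled the enzyme under fermenter conditions and gained product without losing growth. That shows this step limits production and the cells can handle more activity than your mutants provide at normal expression. Rank them by v = kcat × S/(Km + S) at plausible benzoate concentrations, run the top three at normal expression beside wild type, and replicate the best.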